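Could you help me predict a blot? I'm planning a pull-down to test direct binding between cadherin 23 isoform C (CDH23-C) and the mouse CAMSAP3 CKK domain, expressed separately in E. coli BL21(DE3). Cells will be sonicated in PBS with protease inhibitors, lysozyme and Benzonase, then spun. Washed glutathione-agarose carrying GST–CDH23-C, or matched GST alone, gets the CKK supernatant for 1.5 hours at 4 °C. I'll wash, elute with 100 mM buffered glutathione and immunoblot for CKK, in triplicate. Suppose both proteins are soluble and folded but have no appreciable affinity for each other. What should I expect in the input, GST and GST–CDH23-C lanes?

Both sets of beads meet the same CKK lysate, so sticking to agarose or GST should be similar and largely removed by washing. Glutathione elution also favours material attached through the bait. What would not cancel is anything recruited by the CDH23-C portion itself.

A bacterial protein could bridge bait and prey, and GST alone would not reveal this. However, the bridge would have to bind both mammalian proteins simultaneously and survive washing. Chaperones such as DnaK are the plausible candidates, but they prefer exposed hydrophobic segments. With both proteins soluble and folded, they are unlikely to retain more than a trace of CKK.

Nucleic acid could also tether the basic CKK domain to a bait with a positive patch. Benzonase works below its best in PBS without added magnesium, but sonication, partial digestion and washing at physiological salt all count against substantial bridging. Adding 1–2 mM magnesium chloride is cheap insurance.

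The input should therefore show a clear band at the size of the CKK construct, while the GST and GST–CDH23-C lanes should both be blank or show similarly faint background, with no reproducible enrichment. Ponceau staining should show GST at about 26 kDa and the larger fusion in their respective eluates, confirming that the negative result is not simply a failure to load or elute the bait.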